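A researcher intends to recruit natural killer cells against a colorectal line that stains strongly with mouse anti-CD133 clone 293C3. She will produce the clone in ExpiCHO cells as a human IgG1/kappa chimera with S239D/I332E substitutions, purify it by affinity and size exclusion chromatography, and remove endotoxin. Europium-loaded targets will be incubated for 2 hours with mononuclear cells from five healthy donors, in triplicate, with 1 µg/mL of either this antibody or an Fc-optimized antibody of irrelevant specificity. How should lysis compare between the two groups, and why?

Antibody-dependent killing requires the antibody to coat the target and engage CD16a on natural killer cells. Chimerization keeps the variable regions of 293C3, so the strong staining should carry over to the human IgG1 version. A concentration of 1 µg/mL is about 7 nM, which should give substantial occupancy for a good staining antibody. The S239D/I332E substitutions markedly increase CD16a affinity, and they do so even with the fucosylated glycans that ExpiCHO cells produce.

One concern is that the optimized Fc might activate effectors without any target recognition. The irrelevant antibody also binds CD16a, but soluble monomers do not cluster the receptor efficiently. Aggregates or endotoxin could raise background killing, but size exclusion and endotoxin removal address both. Any remaining effect should be small beside that of an antibody densely displayed on the target surface.

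Another concern is the assay window. Natural killer cells make up only roughly 5 to 15% of mononuclear cells, and carcinoma cells can be relatively resistant or leak label spontaneously. To hide the difference, killing would have to be very weak or spontaneous release close to the maximum. Two hours is a normal duration for europium release and limits leakage, while granule-mediated killing begins well within that time. Effector-to-target ratios of roughly 20:1 to 80:1 should provide enough killer cells.

Lysis should therefore be clearly higher with the CD133 antibody, because it bridges targets to CD16a and triggers perforin and granzyme release. The irrelevant antibody should leave lysis near each donor's natural killing baseline. The size of the increase will vary with natural killer cell frequency and CD16a genotype, but its direction should be consistent across donors. The comparison will demonstrate antigen-directed killing, although measuring the benefit of the substitutions themselves would require a wild-type Fc version of the same chimera.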